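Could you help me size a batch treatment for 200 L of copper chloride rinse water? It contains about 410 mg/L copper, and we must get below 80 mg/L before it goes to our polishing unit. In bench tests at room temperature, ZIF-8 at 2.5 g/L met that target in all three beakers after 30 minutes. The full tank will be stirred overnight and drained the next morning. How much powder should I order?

Hold the order until you have overnight data. ZIF-8 can transform in copper solution and give back metal it has already caught, so longer contact may leave dirtier water. Losing a fifth to a quarter of the captured copper would put you over your limit. Not every laboratory sees this, so check it in your actual rinse water.

1. Repeat the bench test, filtering promptly at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, at 6 and 24 hours, and at your planned draining time.
2. Graph the dissolved copper. A climb from the minimum that exceeds replicate scatter shows release.
3. Judge the target against the level where several consecutive late readings agree.
4. Repeat at higher doses. Extra powder does not rule out release, and each dose needs its own plateau.
5. Compare diffraction patterns of fresh and spent powder to learn which solid holds the copper by morning.

Multiply the lowest dose whose plateau is comfortably below 80 mg/L by 200 L, and base your order on that mass.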